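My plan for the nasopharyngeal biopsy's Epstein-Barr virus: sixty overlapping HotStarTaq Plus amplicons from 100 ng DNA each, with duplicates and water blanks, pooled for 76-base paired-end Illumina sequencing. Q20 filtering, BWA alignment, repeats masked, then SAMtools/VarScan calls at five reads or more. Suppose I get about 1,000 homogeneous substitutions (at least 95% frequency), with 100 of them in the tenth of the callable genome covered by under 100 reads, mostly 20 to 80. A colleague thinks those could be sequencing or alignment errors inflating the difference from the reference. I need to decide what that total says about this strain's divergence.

Your colleague's idea predicts an excess of calls where coverage is thin, but a tenth of the callable genome holds a tenth of your substitutions. The density matches the well-covered sequence.

Sequencing error is also far too small. Q20 allows at most about 1% error per base, whereas a 95% call at 20 reads needs 19 to show the same wrong base. Even five concordant errors would be vanishingly rare. Misalignment can be systematic, but with repeats masked and roughly one difference per two reads, most reads should map easily. A few artifacts near indels or repeat edges would barely move the total.

Taq errors could reach high frequency if amplification began from one or two templates. However, 100 ng represents roughly 15,000 cells, so an EBV-positive tumor should supply thousands of viral genomes or more. Even a first-cycle error would remain far below 95%.

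I would report about 1,000 real substitutions, or roughly 0.7% divergence from this reference, assuming 140 to 150 kb is callable. Keep the low-coverage calls. Dropping those regions removes a tenth of both the substitutions and the sequence, leaving the divergence unchanged. State that the figure excludes masked repeats and indels.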